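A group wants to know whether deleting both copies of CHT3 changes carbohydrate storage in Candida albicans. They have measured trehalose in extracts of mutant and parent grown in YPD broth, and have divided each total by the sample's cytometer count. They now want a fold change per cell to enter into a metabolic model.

The denominator comes from broth-grown cht3Δ/Δ, whose cells remain attached. N cells at m per particle give N/m events. If each holds trehalose q, the calculated content is Nq/(N/m) = mq. The fold change is therefore inflated by m(mutant)/m(parent).

That factor cancels when both strains separate alike, which growth on poor agar appears to allow. Repeat with both on Winge agar at 30°C for 24 hours, restreak for 14 hours, and harvest directly into PBS. Evidence is limited, so confirm matching m microscopically. The new ratio applies to plate-grown cells.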